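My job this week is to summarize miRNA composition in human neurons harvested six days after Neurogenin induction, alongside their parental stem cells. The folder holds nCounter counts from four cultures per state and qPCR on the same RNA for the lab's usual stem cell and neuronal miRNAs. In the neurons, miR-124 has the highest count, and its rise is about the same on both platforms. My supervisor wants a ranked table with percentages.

Before dividing by a total, I want to know whether anything large is missing from it. That can happen with the human v1 assay, which may leave miR-124 at background in neurons where qPCR finds it dominant. I would then have to estimate it from miRNAs measured well on both platforms, using anchor counts × 2^(anchor Cq − target Cq), and redo every share.

Here miR-124 tops the counts and its rise matches qPCR. The panel is plainly tracking it, and the qPCR targets already cover what we expect in these cells. Replacing a working measurement would only add assumptions about PCR efficiency.

I'll proceed as usual. I'll normalize to the positive controls, use the negative controls to exclude background signals, and divide each remaining miRNA count by that culture's miRNA total. Then I'll rank the mean shares for each state and show the variation among the four cultures. The legend will describe them as percentages of panel counts, and miR-124 keeps its measured value.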